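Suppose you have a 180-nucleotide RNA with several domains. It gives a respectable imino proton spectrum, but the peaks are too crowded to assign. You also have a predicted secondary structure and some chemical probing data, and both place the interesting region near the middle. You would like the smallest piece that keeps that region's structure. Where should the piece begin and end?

Most of you would cut at the drawn helices and keep trimming until something broke. But even probing-guided drawings can invent stems or overlook them. And a broken fold can come back: a leftover strand may mispair until you cut that strand away too.

So record the intact RNA as your reference, and fix the buffer and temperature. Take 10, 20, 30 and 40 nucleotides off both ends, continuing to your target region. Examine every imino spectrum for gains and losses. One clear new peak is suspicious. Flanking signals may go, but core signals must stay, and any reference peak surviving in a shorter piece provisionally counts as core.

Now mix your primers to make lopsided cuts, including pieces shorter than your failures. Where neighbours differ, fix one end and extend the shorter piece one nucleotide at a time, even if both failed. Steps of two could skip the answer. Then try the other end.

Keep the shortest clean match and check its imino NOESY against the parent's. Evidence for such sensitivity is thin, so let your own scan show whether it applies.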